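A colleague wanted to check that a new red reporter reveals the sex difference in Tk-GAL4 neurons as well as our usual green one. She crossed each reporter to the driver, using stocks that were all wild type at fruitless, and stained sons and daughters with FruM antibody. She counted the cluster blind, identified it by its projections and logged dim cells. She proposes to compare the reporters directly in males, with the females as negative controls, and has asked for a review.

These counts arise in two stages. Normal sex-specific splicing of fru gives males a cluster that females lack, and the reporter then makes some or all of those cells visible. To compare reporters fairly, the first stage has to be the same in both crosses.

That can fail when the fru genotypes differ. For example, females masculinized with fru^M develop the whole cluster over fru^4-40 but only part of it over a wild-type allele, despite having one FruM-producing copy either way. A labeling scheme that brings in the hypomorphic fru^FLP also alters the locus. Her flies all have two wild-type alleles, and an antibody applied after fixation cannot affect development. There is no reason to add a deficiency or rebuild any stock.

Her comparison is sound. She should average the two hemibrains of each fly and estimate the difference between reporters in males, with a confidence interval. She can expect roughly five or six cells per side in males and none in females. If the red reporter reveals the same cells and projections, she can adopt it.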